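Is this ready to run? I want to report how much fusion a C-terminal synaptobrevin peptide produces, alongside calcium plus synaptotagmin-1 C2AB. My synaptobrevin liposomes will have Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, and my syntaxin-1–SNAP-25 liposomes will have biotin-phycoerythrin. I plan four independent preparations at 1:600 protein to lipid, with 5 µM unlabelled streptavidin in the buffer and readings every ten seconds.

Most reviewers would ask about leakage first, but your external streptavidin takes care of that. I would ask why each probe goes where it does, since the opposite choice is equally reasonable. An untested convention can steer every replicate alike, leaving a small spread around an unreliable answer. Neuroscientists see this when pairing brain regions with layers of a sound-processing network: separate groups of listeners agree on the best layer, while separate comparison metrics do not.

Your preparations are like their listeners, and you have picked only one metric. Both of your stimulants can give strong signals with your labelling and much weaker ones with it inverted. Dye transfer without fusion and repeated fusion by a few liposomes are possible explanations, neither proven. You risk presenting an orientation's high response as plentiful fusion.

So add two batches before starting, because this sensitivity extends to protected content mixing as well as lipid mixing. Make synaptobrevin liposomes with biotin-phycoerythrin, and syntaxin-1–SNAP-25 liposomes with the dyes and Cy5-streptavidin. Check size, protein incorporation, lipid concentration and probe spectra against their counterparts. Run both orientations with each stimulant in all four preparations, and show them separately. If the gap exceeds your preparation variability, don't quote either value or their mean as the extent of fusion.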